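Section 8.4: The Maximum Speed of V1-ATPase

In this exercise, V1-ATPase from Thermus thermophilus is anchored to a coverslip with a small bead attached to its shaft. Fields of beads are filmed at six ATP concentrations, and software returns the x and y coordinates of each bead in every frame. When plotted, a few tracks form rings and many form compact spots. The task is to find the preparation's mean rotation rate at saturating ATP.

Analyze the spots too, because they may include most of the rotors. Rings can favor slow motors, lowering Vmax by perhaps a fifth while Km and the fit look normal. Angle tracking cannot rescue spots, since false center crossings lose turns.

Instead, compute each bead's two-sided power spectrum of x + iy, with forward power F and reverse power R. Excluding drift frequencies, keep beads with sum(F − R)/sum(F + R) of at least 0.15, tightening until almost no ATP-free beads pass. Read speed from the center of a Gaussian fitted to F − R. The bias may vary between setups, so compare rings with the other rotors.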